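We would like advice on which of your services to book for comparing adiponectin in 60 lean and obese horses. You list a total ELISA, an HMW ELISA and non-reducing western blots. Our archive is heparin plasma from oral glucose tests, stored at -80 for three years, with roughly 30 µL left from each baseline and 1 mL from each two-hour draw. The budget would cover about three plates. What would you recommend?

I would book two HMW ELISA plates for the baseline samples and one total ELISA plate for the two-hour samples. The plentiful two-hour plasma is tempting for both, but an in-feed glucose test raises HMW adiponectin within two hours, whereas total appears to change little. The rise varies between horses and tends to be larger in mares and lighter animals, so it could distort your comparison even with identical timing.

1. Before thawing anything, confirm with us the HMW assay's minimum volume, including any pretreatment, and both assays' suitability for equine heparin plasma. Your 30 µL may allow only one preparation.

2. Run HMW in duplicate, with lean and obese horses balanced across plates. At about 38 samples per plate, you will have room for roughly a dozen matched two-hour samples to measure the glucose effect.

3. Run total in single wells, using the spare wells for duplicates and any leftover baseline plasma to check that the time points agree.

If 30 µL proves insufficient, run total in duplicate on the two-hour plasma, using two plates and keeping the third for a dilution pilot and repeats. HMW on that plasma is also possible, but must be reported as post-glucose and cannot be converted to resting values.

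Skip the westerns unless you want to see multimer patterns in a few horses, as they are only semi-quantitative. Three years at -80 should be fine. Send the baselines on dry ice in their original tubes to avoid transfer losses.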